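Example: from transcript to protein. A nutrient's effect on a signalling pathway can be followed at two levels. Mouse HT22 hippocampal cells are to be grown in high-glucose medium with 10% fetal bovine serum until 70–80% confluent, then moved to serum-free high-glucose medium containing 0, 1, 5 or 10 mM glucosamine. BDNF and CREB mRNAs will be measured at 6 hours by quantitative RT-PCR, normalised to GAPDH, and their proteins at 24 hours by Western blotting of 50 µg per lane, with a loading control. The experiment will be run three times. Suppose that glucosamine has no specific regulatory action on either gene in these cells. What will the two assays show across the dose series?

I'll start with the cells that supply the RNA. All lose serum together, so any resulting change in BDNF or CREB also appears in the zero-dose control. Could glucosamine add injury? It can consume ATP and stress the endoplasmic reticulum, but here it competes for uptake and phosphorylation with roughly 25 mM glucose. Even as the hydrochloride, the top dose adds only roughly 20 mOsm. I'd expect mild stress at most, with widespread death unlikely.

Next, the transcripts are extracted, copied and divided by GAPDH. Losing some cells reduces target and reference together. A false twofold response would need something selective, such as GAPDH halving within six hours, which is unlikely for this fairly stable message.

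Then I follow the proteins. CREB stays inside the cell and enters the lysate, whereas some BDNF is secreted and discarded with the medium. That loss matters only if it varies with dose. Glucosamine can impair glycosylation, so proBDNF might shift slightly in mobility at 10 mM, but I have little reason to expect a large change in total cellular BDNF. Loading 50 µg against a control also compensates for modest differences in cell number.

I therefore expect both assays to be essentially flat, with BDNF and CREB mRNAs at 6 hours and proteins at 24 hours near 1.0 relative to untreated cells. If only the 10 mM samples deviated, I'd check viability and raw GAPDH values before interpreting the change.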